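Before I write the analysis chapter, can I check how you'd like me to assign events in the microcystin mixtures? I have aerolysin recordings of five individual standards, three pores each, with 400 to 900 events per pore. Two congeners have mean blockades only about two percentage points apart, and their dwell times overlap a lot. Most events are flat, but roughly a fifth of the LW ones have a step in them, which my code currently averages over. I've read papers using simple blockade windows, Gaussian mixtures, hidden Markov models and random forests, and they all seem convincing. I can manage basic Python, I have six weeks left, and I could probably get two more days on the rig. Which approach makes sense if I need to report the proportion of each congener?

I'd use a random forest on a few features per event, with blockade windows as the baseline to beat. It's manageable in scikit-learn.

Flag the LW steps rather than averaging over them, and check your recording conditions. In 4 M KCl, LW can give two-level blockades at just 50 nM, especially near 100 mV, possibly from sticking or a second molecule entering. A classifier trained on those steps could fail when the concentration changes.

1. Normalise each event to its local open current. For flat events, extract mean blockade, log dwell time and standard deviation, using one minimum duration throughout. Set stepped events aside in both standards and mixtures, and report their fraction.
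2. Train on two pores per congener and test on the third, rotating through all three. Splitting events randomly would flatter the result, because the model can learn each pore's quirks. Use 500 trees and balanced class weights.
3. Build a confusion matrix from those tests, and do the same for the windows. Two percentage points may be plenty if the peaks are narrow, and if windows do equally well, use them.
4. Classify the mixture events, then correct the counts using that matrix and non-negative least squares. Otherwise, errors from abundant congeners inflate the rare ones.
5. Divide each corrected count by that congener's capture rate per unit concentration, calculated from your standards using flat events and open pore time, and normalise to 100%. This turns event fractions into molar proportions. Bootstrap for uncertainty, and show individual pores too, since you only have three.

On the rig, first rerun LW more dilute, at 25 nM or less, and use that as your standard if the steps fade. Spend the rest of the two days on known mixtures under identical conditions: one with all five in equal amounts, keeping LW that low, and the close pair at 1:3, 1:1 and 3:1. Finalise the code beforehand so that these are an independent test. If you can't recover that pair's ratios, report their combined proportion.

A Gaussian mixture, with peak shapes fixed from the standards, is my fallback if the forest transfers poorly between pores, as it estimates proportions without assigning every event. Hidden Markov models would only earn their time if you wanted the kinetics of the steps. Allow two weeks for code and one for validation, leaving three to write.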